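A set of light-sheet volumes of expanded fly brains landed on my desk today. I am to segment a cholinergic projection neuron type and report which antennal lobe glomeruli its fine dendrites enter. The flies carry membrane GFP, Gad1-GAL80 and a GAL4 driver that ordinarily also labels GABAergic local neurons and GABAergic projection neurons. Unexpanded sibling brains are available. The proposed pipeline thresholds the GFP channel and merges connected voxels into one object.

That pipeline assumes that all the fluorescence belongs to one cell type. Yet making GABA does not guarantee that a cell makes enough GAL80 from this transgene to block GAL4. Either inhibitory group could remain labeled, and merging its fibers would add false glomeruli to my list. Sharper images do not remove that risk.

The decision that matters most comes before segmentation: my label file gets a class for each of the parent driver's three types. I will delete a class only after seeing its cells without GFP in counterstained tissue. I cannot predict which will be silenced, so I will stain the siblings for GABA and GFP and score the groups separately.

Next I will catalog the fluorescent cell bodies in each expanded brain, using position and a counterstain where available. Siblings tell me what to expect, but cannot certify an individual volume. If the somata were cropped out, I need a wider scan.

Then I will segment the unwanted cells from their established anatomy. Local neurons stay within the antennal lobes, while inhibitory projection neurons typically leave by the mediolateral tract. I will not dismiss a labeled cell merely because its expected fiber is too dim to follow.

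What remains becomes the tentative target. Twigs that I cannot separate go into an unassigned class. If local neurons fill the lobe with branches whose layout I cannot distinguish, elimination will not work there, and I will say so.

Finally, I will verify the dendritic tips, glomerulus by glomerulus, with an unrelated, more restricted driver. I will inspect that line for stray cells too, and use 20xUAS-6xGFP if its expression is faint. The simple merging pipeline is suitable only for brains in which the target is demonstrably the sole labeled type.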